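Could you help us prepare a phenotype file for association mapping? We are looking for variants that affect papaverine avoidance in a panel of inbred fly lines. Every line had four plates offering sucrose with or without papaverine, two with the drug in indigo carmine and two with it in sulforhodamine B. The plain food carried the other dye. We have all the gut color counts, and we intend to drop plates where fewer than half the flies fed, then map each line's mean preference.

Rebuild the phenotype from the plates with red papaverine before you map anything. Papaverine can make indigo carmine harder to see over time, so on the other plates its consumers may look unfed or appear to have eaten only plain food. Lines that accept papaverine have the most feeding to hide. They could look falsely averse or fail your cutoff, distorting the variation you want to map.

1. Set aside all plates with blue papaverine. Mixed feeders scored as red cannot be recovered, and the evidence is qualitative, with no correction factor.
2. On the remaining plates, require colored flies to make up at least 50% of the total. Average (red − blue)/(red + blue + purple) within each line.
3. Restore replication using 0.5 mg/mL sulforhodamine B with papaverine and 0.25 mg/mL indigo carmine in plain sucrose, alternating positions only.
4. Test each line on red versus blue sucrose, so that you can recognize variants affecting dye preference.

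To look for the fading yourselves, age blue food with and without papaverine for your full storage and assay time.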